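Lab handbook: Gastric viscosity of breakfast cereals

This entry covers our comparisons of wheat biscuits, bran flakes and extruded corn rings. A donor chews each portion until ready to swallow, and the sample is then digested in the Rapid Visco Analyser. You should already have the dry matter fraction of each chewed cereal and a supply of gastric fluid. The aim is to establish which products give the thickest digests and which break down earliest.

1. Always equip the cup with three vertical plastic baffles (1 × 1 × 50 mm, spaced 120°). Without them, the cohesive bolus can orbit with the paddle unmixed, making readings unrepresentative.
2. Never trim the paddle. The remaining gap of about 1 mm forces the lump against the baffles.
3. Check clearance and resistance to warm acid, because rubbing or detached strips spoil a run.
4. Reject the first three mouthfuls, since chewing and saliva flow take time to steady.
5. Weigh out 3.1 g divided by the dry matter fraction and make up to 12.4 g with water. Mix 1:1 with gastric fluid containing pepsin and acid for pH 3. This equalises solids.
6. Run randomised triplicates for 120 minutes at 120 rpm and 37 °C. Log every second to capture short events.
7. Inspect a pilot of each new cereal for surviving lumps, because these conditions are not widely validated.
8. Report final baseline viscosity as comparative, since baffles affect calibration.
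9. Preserve the spikes and report when they cease. They probably represent caught fragments, so they track disintegration qualitatively.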